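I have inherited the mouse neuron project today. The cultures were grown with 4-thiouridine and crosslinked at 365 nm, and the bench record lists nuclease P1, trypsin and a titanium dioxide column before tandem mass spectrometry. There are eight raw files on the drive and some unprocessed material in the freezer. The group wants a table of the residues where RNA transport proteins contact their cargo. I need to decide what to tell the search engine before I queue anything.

My instinct is to derive the masses from the enzyme, giving each nucleotide the single 5′-phosphate that P1 leaves. But with this preparation, a lone nucleotide bearing two phosphates can outnumber every other adduct. My table would look respectable while those spectra sat unassigned, and adding dinucleotides would not catch them.

I will therefore enter +385.9916 Da (C9H12N2O11P2) together with +306.0253 Da (C9H11N2O8P). Both will be cleavable and allowed on any residue, with at least two missed cleavages. I cannot assume that a pattern known from yeast holds in neurons, so I will count adduct types in a wider pilot before pruning.

Could the second phosphate belong to the protein? The precursor mass would be identical. I will keep phosphorylation out of this search and look for several fragments showing bare serines, threonines and tyrosines. The frozen material can be split and processed with and without lambda phosphatase, which largely spares nucleotides. A separate search should show ordinary phosphopeptides dropping. If my +385.9916 matches drop with them, I must doubt the assignment.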